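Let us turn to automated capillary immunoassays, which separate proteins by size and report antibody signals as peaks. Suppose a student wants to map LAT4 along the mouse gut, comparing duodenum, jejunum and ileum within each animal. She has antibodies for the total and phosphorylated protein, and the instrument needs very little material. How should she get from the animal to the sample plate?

Many of you would scrape each segment and freeze it. But a capillary needs intact protein just as a gel does, and LAT4 can fall apart in scrapings. The likely reason is that damaged cells meet digestive proteases. Because luminal contents vary along the gut, she might even mistake uneven breakdown for a regional pattern.

So she should wash first, detach second and lyse last. Working on ice with protease and phosphatase inhibitors, she opens each segment, clears the mucus and washes the pieces vigorously three times in PBS lacking calcium and magnesium. Thirty minutes of rotation with 2 mM EDTA weakens the epithelium's attachment. Inverting the pieces in clean buffer then releases villi, which she collects at around 400 × g and rinses. Those are what she sonicates for membranes.

The extra time still leaves phosphorylation changes detectable. However, support for this choice is narrow and comes from conventional blots, so she should first confirm a full-length peak in each region, ideally absent from knockout tissue. Remember also that her map will describe villi and tell her nothing about crypts.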